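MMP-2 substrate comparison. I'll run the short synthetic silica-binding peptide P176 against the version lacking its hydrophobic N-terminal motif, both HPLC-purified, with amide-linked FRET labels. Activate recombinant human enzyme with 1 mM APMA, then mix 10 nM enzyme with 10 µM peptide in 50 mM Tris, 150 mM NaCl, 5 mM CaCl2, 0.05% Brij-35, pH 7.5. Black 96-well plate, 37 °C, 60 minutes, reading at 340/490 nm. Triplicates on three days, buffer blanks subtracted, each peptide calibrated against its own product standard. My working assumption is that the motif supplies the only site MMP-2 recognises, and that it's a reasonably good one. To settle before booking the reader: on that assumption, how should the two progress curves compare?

I first wonder whether the peptides could light up without cleavage by MMP-2. Purified peptides with amide-linked labels should hydrolyse negligibly in an hour at pH 7.5, and peptide in buffer alone would reveal any drift.

Next I consider the hydrophobic motif being hidden. Brij-35 at 0.05% forms micelles, but they would have to sequester nearly all the P176 to erase the difference, which is unlikely for a short, otherwise polar peptide. The detergent should mainly help by limiting adsorption to the plastic.

The quencher also absorbs some light in solution. At 10 µM in a shallow well, I'd roughly estimate a 10–20% signal loss, which could affect absolute rates but wouldn't change the ranking.

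On your assumption, I expect P176 to rise clearly, approximately linearly at first and then bending as substrate is consumed. Taking a rough catalytic efficiency of 10,000–100,000 per molar per second, 10 nM active enzyme would cleave from about 30% to nearly all of it in 60 minutes. The truncated peptide, provided it retains both labels, should stay essentially flat at its starting fluorescence. I'd book the reader and start reading promptly after mixing.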